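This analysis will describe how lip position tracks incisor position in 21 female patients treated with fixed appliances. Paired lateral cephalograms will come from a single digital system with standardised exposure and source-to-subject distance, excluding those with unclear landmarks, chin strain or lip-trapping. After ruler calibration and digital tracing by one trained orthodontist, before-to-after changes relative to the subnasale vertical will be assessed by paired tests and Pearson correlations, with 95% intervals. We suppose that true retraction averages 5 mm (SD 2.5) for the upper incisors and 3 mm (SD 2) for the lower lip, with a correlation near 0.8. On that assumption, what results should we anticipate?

The lower lip rests against the incisors and follows them back over months, but the radiograph captures only a moment of its behaviour. While the patient settles into the head holder, it may tighten to make a seal, move with a swallow or catch behind the upper teeth. Those postures could shift it by millimetres, but excluding chin strain and lip-trapping removes the main offenders. The remaining images should reasonably represent its habitual position.

Inconsistent landmark placement could blur the changes. An error of roughly 0.5 mm per tracing gives about 0.7 mm in a before-to-after difference, well below your SDs of 2 and 2.5 mm. If independent, such errors would leave the means unbiased and reduce a correlation of 0.8 to about 0.73. Halving the correlation would take errors of around 1.5 mm per tracing, which is unlikely with clear landmarks, calibration and one trained operator.

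Both measurements also share the subnasale vertical, so movement or tilt of that line affects them together and could slightly raise their correlation. With consistent head orientation, this is probably a millimetre or less, too little to explain retractions of 3–5 mm or create such a strong relationship.

On your assumptions, you should anticipate clear retraction of both structures and a strong positive correlation. Incisor retraction should be about 5 mm, with a 95% interval of roughly 3.9–6.1 mm (t about 9.2), and lower lip retraction about 3 mm, with an interval of 2.1–3.9 mm (t about 6.9), both with p below 0.001. The observed correlation will probably be around 0.7–0.8, and a value of 0.8 would have an interval of about 0.56–0.92. That corresponds to roughly 0.6 mm of lip movement per millimetre of incisor movement, with individual patients scattering around that line with an SD of about 1.2 mm.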